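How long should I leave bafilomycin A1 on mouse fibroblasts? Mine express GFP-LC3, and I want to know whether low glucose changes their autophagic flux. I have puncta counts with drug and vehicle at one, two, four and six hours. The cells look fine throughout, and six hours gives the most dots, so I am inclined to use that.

**Best answer:** Your six-hour counts could overstate flux, because the drug may create GFP-LC3 dots unrelated to autophagy, even in healthy cells. Repeat the time course in both media, adding matched cells that carry the reporter but cannot form autophagosomes, such as a FIP200 knockout. Subtract vehicle counts from drug counts for each line. Your minimum exposure is when lysosomes are impaired and wild type reliably gains puncta. Your maximum is when the knockout starts responding. Use one time between them for both media, even if inhibition is still incomplete.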